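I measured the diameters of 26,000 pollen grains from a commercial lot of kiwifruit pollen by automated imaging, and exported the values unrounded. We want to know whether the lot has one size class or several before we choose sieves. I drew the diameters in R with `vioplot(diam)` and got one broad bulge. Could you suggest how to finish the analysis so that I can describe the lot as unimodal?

Hold off on that description. Default `vioplot` can smooth two equal groups about 2.5 within-group standard deviations apart into one bulge, even with tens of thousands of grains.

First run `diptest::dip.test(diam)`. A small p-value is evidence against a single mode, whatever the violin shows. Then draw `DataVisualizations::MDplot(diam)` and a finely binned histogram, and look for peaks they share. If nothing appears, report "no evidence of multimodality", naming the test and plots. Simulate two-class lots of your sample size to state what separation you could have detected, since closer size classes remain possible.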